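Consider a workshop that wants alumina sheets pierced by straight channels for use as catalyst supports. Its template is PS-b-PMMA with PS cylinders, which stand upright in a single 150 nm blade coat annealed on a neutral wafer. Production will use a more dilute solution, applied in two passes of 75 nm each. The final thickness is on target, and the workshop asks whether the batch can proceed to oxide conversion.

Conversion copies whatever orientation the template has, so the batch should wait for a cross-section. Equal thickness does not guarantee equal structure. A blade can leave the earlier coat intact, and domains apparently develop within each layer before the boundary heals. Those domains slow further mixing, preserving the early arrangement. PS cylinders that stand in one coat can lie flat in two, leaving a sheet without straight through-channels.

Begin by annealing a lone 75 nm coat, since its orientation supplies the working prediction for each layer. Next, test how the layers join, because a buried boundary differs from a wafer or a free surface. Heat stacked and single 150 nm films for roughly 5, 60, 300 and 1200 seconds, and quench them below the glass transition. Infiltrate the PMMA with alumina, remove the polymer, and image fractured edges. Judge channel direction throughout the depth, even where no seam appears.

The evidence for this behavior is qualitative, so let these samples decide. If horizontal channels persist only in the stack, return to single-pass coating.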